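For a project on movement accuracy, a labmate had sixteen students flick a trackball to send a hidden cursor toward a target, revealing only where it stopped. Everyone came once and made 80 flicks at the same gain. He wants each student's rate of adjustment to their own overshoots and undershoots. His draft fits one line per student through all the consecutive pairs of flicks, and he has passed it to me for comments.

The customary analysis fits e[t+1] − e[t] = b0 + b1·e[t] to the entire session and reports −b1, but that mixes error correction with discovering the gain. A student who misjudges the trackball begins with a run of big errors on one side. These carry great leverage and drag the rate down, so a poor first guess looks like weak correction.

I recommend finding where each student has settled. Run an intercept-only bisquare regression on the final ten errors and calculate the interval width, 2·t(0.975, n−1)·SE, for those n flicks. Repeat with eleven, twelve and so on up to 80. Settled flicks tend to tighten the interval and learning flicks loosen it, so choose the narrowest. Fit the original equation robustly inside that window, and give −b1, its confidence interval and the flicks used.

Plot every selection, because a window is returned even for someone who never settled. The draft should also call the rate an index and compare it with shuffled errors from the window, since independent noise alone yields about one.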